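Dear colleague,

On a blot of the enzyme PTEN, one band can fade with no new band appearing. After certain oxidizing treatments, a common antibody scarcely sees the altered protein, probably because its target site is covered. The protein is still there, and oxidation is underestimated.

Something similar misleads people who track sulfation of cell-surface sugars with antithrombin. It binds only some 3-O-sulfated patterns, so staining can vanish while most of that sulfation persists. In each case, a form that escapes recognition passes for nothing at all.

That brings me to your proposal.

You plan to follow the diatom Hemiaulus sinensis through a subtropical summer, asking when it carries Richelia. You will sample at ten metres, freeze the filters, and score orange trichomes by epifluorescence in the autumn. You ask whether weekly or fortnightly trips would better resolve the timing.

Either schedule rests on one signal, and would confuse a change of form with a departure. Orange emission is your antibody, and weeks with differently coloured symbionts would seem to be weeks without any.

For your species this is only a suspicion. But in H. hauckii blooms near 30°N in the North Pacific, Richelia can be red and undetectable on filters while inhabiting nearly all hosts.

Choose the interval that leaves time for live microscopy, since stored material may not serve. Compare filters with fresh cells gently crushed on glass, initially and whenever the water mass changes. Pass red light and score trichomes by their terminal heterocysts. Wherever filters fall short, multiply heterocysts per crushed host by hosts per litre.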